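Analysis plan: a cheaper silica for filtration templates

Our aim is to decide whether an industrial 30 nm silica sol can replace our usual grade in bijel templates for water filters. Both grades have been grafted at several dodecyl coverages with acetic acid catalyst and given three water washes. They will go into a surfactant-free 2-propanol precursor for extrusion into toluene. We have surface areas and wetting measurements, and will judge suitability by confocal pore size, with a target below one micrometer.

Both grades must be brought to pH 7–8 in water before they are compared. As washed, they will sit near pH 3, which can coarsen the network by an order of magnitude and make a usable silica look unsuitable. Matching their wetting offers little protection, because contact angles are nearly blind to this effect. Nor should we keep charge low to encourage adsorption, since finer domains accompany greater ionization in this range.

1. We will split each aqueous batch and add 0.1 M NaOH to measured endpoints of pH 7 and pH 8, keeping some untreated.
2. We will exchange each portion into 2-propanol by two centrifugations, then check for aggregation and for a more negative mobility after treatment.
3. We will cast every combination of coverage and pH from a near-critical precursor containing 16 wt% particles.
4. We will measure pores from axis to surface and compare the grades at their respective best conditions.

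The pH window rests on one silica type and one liquid system. The untreated portions will show whether the benefit carries over to the industrial sol.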